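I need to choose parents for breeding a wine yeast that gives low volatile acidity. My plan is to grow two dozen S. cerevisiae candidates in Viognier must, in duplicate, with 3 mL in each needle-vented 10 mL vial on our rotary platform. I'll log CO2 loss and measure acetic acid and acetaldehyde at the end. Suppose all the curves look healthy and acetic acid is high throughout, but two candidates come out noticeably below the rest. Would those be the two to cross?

Ordinarily I'd take healthy curves as validation and cross the lowest pair, but that could commit months of breeding to a ranking made largely of noise. Shaking together with a 3 mL fill gives poor agreement between replicates and far more acetic acid and acetaldehyde than wine has, even when mean CO2 curves look right. My two winners might be unremarkable in a cellar.

Unshaken 5 mL should be slower but tighter than either 3 or 5 mL shaken. Labs don't all agree, so I'll try two candidates in all three formats, with six vials apiece, at 24 °C, using 26G vents and 175 rpm for the shaken sets.

Concentrations come first. Any format far beyond about 0.2–0.6 g/L acetic acid or 20–80 mg/L acetaldehyde is out. Next I'll look at standard deviations alongside coefficients of variation, because shaking 5 mL usually lowers acetic acid, and a smaller mean can make relative scatter look worse.

If both clearly favour unshaken 5 mL, I'll rank all the candidates that way and pick the parents from that ranking.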